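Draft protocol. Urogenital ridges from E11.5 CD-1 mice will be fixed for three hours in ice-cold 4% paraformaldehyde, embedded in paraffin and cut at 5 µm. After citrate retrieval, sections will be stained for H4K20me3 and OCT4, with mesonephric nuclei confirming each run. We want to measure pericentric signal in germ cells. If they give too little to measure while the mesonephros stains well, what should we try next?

Comments. Each run is being certified by cells other than those you want to measure. A preparation can suit one cell type and fail another, so that test can pass while the measurement fails.

Good mesonephric staining could thus persuade you that the germ cells have no H4K20me3, when at this stage it is clearly reduced but present.

Routinely fixed E11.5 germ cells are prone to this false loss, perhaps through altered epitope availability, and citrate alone doesn't prevent it. Don't respond by fixing less or relying on harsher retrieval, because it is additional fixation that preserves the signal.

1. Post-fix the sections for 30 minutes at 37 °C and rinse in PBS before blocking. Using 4% paraformaldehyde is reasonable.
2. Keep citrate retrieval for paraffin, but omit it if you change to cryosections.
3. Include a slide post-fixed for only ten minutes at room temperature, imaged identically, to expose any dependence on fixation.
4. Confirm the germ cell difference in drying-down spreads from fresh ridges, and report loss only if both preparations show it.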